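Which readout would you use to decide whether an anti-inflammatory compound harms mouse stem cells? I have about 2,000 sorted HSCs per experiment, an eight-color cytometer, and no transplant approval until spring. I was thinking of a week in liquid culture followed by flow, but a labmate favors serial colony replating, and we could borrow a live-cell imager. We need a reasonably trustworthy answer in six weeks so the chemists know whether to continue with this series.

I would use your week in liquid culture, with absolute phenotypic HSC number as the main readout. It allows a dose response and three independent sorts within six weeks, whereas replating mostly measures progenitors.

- Seed 50 HSCs per well in F-12/PVA with ITS-X, 10 ng/mL SCF and 100 ng/mL TPO, on fibronectin. Avoid albumin-containing media such as SFEM here. If your compound lowers basal interferon signaling, they can hide harm even at high doses, possibly because differentiating cells release cytokines that replace the blocked signal.
- Run vehicle, four doses spanning roughly 0.3 to 30 times the cellular IC50, an inactive analog and a toxic control in quadruplicate, using 1,400 cells. Keep DMSO matched at 0.1% or less.
- Stain for viability, lineage, Kit, Sca-1, CD150, CD48 and EPCR, and add counting beads. Anti-inflammatory compounds can lower Sca-1 without harming cells, so also gate without it.
- Wash a fixed fraction of each culture into drug-free methylcellulose and replate once, which gives your labmate's functional check. Start all three sorts in the first two weeks to leave time.

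Albumin-free medium can increase free drug, so compare doses with unbound potency. Borrow the imager only if you need to distinguish death from slower division, since fewer cells could simply mean preserved quiescence.

I would tell the chemists to continue if HSC counts and colonies hold at ten times the active concentration, and to pause if both fall reproducibly near it. An unrelated inhibitor of the same target would help show whether changing series could solve that. Report the result as specific to PVA culture, since dormant HSCs in vivo may respond differently, and confirm any clean result by transplant in spring.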